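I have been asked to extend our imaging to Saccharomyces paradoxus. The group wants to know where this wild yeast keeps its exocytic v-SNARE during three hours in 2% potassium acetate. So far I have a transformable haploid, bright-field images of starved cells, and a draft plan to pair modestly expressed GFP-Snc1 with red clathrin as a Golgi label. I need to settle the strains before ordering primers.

My biggest decision is which paralog to tag. In S. cerevisiae, the bright buds I associate with Snc1 come largely from overexpression. At low levels in acetate, it goes diffuse in almost all cells, even with tandem GFP, while Snc2 stays bright. The draft could have me concluding that no compartment carries a v-SNARE. The cause is unknown and the evidence covers one background and medium, so in another species I should compare both.

First, I will put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter, and build Snc1 identically. That only approximates native expression.

Second, I will replace clathrin, since starvation can lower Golgi PI4P and release it. I need an integral protein for the trans-Golgi network (TGN). Drs2 with three C-terminal mCherry copies leaves green for Snc2, whose mCherry fusion is dim. N-terminally tagged Tlg2 is my fallback for the early TGN. Both proteins overlap with Tlg2, but I must confirm that they overlap with each other.

Third, I will inspect growing cells. If this species behaves like its relative, I should see four to six TGN puncta, with Snc2 mostly inside and at large-bud necks.

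Fourth, I will sample early and late in acetate, watching for Drs2 to gather into one to three larger foci that become fewer with time.

Fifth, I will score the fraction of cells with foci in each color before calculating Pearson correlations, since correlating a haze tells me little. I expect overlap to rise with starvation.

Finally, I will take whole-cell stacks about every ten seconds. Tlg2 comes and goes ahead of Drs2, so snapshots can mislead, and they could miss small Snc2 structures or brief contacts with the Grh1 compartment, CUPS.

If Snc1 does turn diffuse, I will not call it inactive. Either paralog supports CUPS formation in S. cerevisiae.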